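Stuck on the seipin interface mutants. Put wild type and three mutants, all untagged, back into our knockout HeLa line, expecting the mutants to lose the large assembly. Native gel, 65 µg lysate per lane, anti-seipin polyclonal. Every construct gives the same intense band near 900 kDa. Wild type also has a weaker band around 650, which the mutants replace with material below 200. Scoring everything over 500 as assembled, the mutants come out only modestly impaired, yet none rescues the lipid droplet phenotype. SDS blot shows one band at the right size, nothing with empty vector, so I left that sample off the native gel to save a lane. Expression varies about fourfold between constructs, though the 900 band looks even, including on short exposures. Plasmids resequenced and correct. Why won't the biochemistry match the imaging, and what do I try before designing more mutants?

My best bet is that the 900 kDa band isn't seipin. It stays constant while expression varies fourfold, and the clean SDS blot only validates the antibody against denatured proteins. A polyclonal can still recognise an unrelated folded complex. Counting that as assembled would shrink the difference between constructs. Without that band, your mutants lose the 650 kDa assembly, which matches their failure to rescue.

Run empty-vector lysate on the native gel beside wild type and the mutants, at the same 65 µg and detergent conditions. Include parental HeLa if there's room.

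- If the 900 band appears with empty vector, exclude it. Rescore your unsaturated exposures as the 650 signal divided by all seipin-specific signal, including the material below 200, and confirm across three independent lysates.
- If it is absent, it depends on seipin, and could be a complex limited by a partner's abundance or, less likely, an overexpression aggregate. Titrate expression towards endogenous levels and clear the lysate at 100,000 g for 30 minutes. An aggregate should diminish, while a matching band in parental cells would support a physiological complex.

If the background obscures the 650 band, first try loading about 25 µg. Real bands weaken too, so fading alone doesn't show that a band is non-specific. If that isn't enough, preadsorb the diluted antibody against a native blot of knockout lysate, or try one raised against another region. A small terminal tag is the fallback, provided tagged wild type still rescues.

For the final comparison, adjust DNA amounts to match expression on the SDS blot, since concentration can affect both assembly and rescue. I'd hold off on new mutants, because these three may be doing exactly what you designed them to do.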